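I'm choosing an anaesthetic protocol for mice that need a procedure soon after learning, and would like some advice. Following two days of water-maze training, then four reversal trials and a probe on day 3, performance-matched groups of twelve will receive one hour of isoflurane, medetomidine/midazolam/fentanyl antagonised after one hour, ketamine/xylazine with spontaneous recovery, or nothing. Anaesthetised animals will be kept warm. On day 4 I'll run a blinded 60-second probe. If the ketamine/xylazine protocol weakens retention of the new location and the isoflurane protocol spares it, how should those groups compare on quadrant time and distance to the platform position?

In a probe trial the platform is absent, so the search pattern shows what the mouse remembers. A mouse that retains the reversal concentrates on the new location, whereas one that has lost it searches widely or returns to the original site. Because your groups are matched before anaesthesia, differences the next day reflect what happened to that memory after learning.

Ketamine/xylazine mice will probably stay down longer than the isoflurane mice, which wake within minutes, and that extra time could contribute to poorer consolidation. It would matter if you wanted to attribute the effect to the drugs at equal durations. You are choosing between protocols, however, and slow recovery is part of what a mouse gets with this one, so it doesn't alter your comparison. Sedation should have worn off by the next day, which swim speed from the same tracks will confirm.

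The ketamine/xylazine group should therefore spend less time in the new target quadrant and have a greater mean distance from the new platform position. With substantial loss, quadrant time would approach the chance level of 25%, or 15 seconds, and could fall below it if the mice favour the old quadrant. The isoflurane group should resemble the unanaesthetised controls, staying above chance and searching closer to the new position. Compare both with those controls and with each other. That pattern would favour isoflurane over ketamine/xylazine for your procedure.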